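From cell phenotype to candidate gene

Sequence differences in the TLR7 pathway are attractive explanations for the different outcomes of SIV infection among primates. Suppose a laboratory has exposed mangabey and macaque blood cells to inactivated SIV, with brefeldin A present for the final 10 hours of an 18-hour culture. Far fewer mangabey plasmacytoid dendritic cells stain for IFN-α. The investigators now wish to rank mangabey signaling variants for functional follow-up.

A ranking made now could blame genes for a defect that does not exist. Secretion ran freely for 8 hours, yet mangabey IFN-α induction is strong at 2 hours and subsides earlier than the macaque's, so responding cells may have emptied. First repeat the assay, adding 10 µg/mL brefeldin A at hour 2 and avoiding any wait before cell isolation, which may itself suppress mangabey cells. Timing is not proven to explain the whole gap, so run 4- and 8-hour blocks alongside. Pursue signaling variants only if the deficit survives early blocking.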